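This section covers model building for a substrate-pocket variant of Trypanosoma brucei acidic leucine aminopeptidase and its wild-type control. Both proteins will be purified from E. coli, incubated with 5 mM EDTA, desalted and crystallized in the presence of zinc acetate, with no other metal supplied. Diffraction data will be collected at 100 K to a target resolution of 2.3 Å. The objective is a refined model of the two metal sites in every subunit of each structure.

Metal identity will be measured for each protein before ions are placed. The wild-type enzyme can hold a different metal under these conditions, most likely manganese, and the variant may do the same.

X-ray fluorescence spectra excited at 0.98 Å will be acquired for each crystal and a matching solvent loop. Where zinc (8.64 keV) exceeds the solvent signal and is the only transition metal, it will be assigned to sites showing strong anomalous density and suitable coordination.

Any other result, including a manganese line at 5.90 keV, will trigger paired datasets from that crystal at 0.98 and 1.305 Å. Friedel mates will remain unmerged, and anomalous difference maps will share refined phases and a resolution cutoff. A decline to approximately one fifth at 1.305 Å will indicate zinc. An increase of approximately half will exclude zinc as the main occupant, and the element will be named from fluorescence. Intermediate changes will be flagged as possible mixtures, and sulfur peaks will serve as references if data quality differs.

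No claim will be made about the metal's origin or physiological role. Assignments lacking these data will be marked provisional, and all others will follow the combined evidence.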